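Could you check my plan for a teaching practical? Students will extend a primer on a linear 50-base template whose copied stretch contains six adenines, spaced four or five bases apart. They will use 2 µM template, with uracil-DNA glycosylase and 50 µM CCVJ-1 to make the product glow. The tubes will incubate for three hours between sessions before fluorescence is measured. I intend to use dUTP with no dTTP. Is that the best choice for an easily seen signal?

Cutting the dUTP because three hours sounds like a long reaction would give your students a weaker signal. The switch from high dUTP being brighter before about 100 minutes to under 2% being brighter in prolonged runs occurs in one-pot rolling circle amplification of M13mp18. Your class is copying a short linear strand with well-separated adenines. In that arrangement, adding dTTP takes away labeling sites and reduces fluorescence.

Have each pair anneal the primer and divide the sample between two tubes. One receives dUTP and the other an equal concentration of dTTP. Both receive the remaining three nucleotides, a polymerase that accepts dUTP, the glycosylase and the dye. Six positions on 2 µM template can yield no more than 12 µM sites, so there is ample dye. After incubation, students should read both tubes at the same settings and take a clear increase over the dTTP tube as evidence of labeling.

Keep full dUTP substitution in the class protocol.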